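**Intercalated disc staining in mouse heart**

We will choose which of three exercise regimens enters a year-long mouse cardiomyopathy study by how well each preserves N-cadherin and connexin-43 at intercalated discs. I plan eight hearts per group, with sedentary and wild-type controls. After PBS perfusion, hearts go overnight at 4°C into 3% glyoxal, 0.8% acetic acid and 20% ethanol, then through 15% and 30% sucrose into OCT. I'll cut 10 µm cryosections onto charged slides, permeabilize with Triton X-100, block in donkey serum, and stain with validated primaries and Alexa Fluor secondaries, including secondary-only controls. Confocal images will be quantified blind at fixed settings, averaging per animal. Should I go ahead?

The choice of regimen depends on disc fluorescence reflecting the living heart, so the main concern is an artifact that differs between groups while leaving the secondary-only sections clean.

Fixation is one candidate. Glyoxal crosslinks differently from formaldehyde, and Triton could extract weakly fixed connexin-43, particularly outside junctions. The plaques being scored resist detergent fairly well, so that is a minor concern. But must an artifact differ between groups to do harm? Uniformly faint discs would also obscure the ranking, and nothing stated shows how this recipe, familiar from cells and brain, performs in heart.

That cannot be worked out from its ingredients. What has been found experimentally in mouse myocardium is that the acetic acid sharply reduces disc staining, severalfold for N-cadherin and less for connexin-43. Overnight paraformaldehyde stains poorly too, so matching it would be false reassurance. Acid-free glyoxal gives much clearer discs, although the evidence is thin and the reason unsettled.

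Use plain 3% glyoxal in PBS, leaving out both additives. First compare it with the original recipe on a few spare hearts, measuring peak-to-background intensity across discs, and then collect the study hearts.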